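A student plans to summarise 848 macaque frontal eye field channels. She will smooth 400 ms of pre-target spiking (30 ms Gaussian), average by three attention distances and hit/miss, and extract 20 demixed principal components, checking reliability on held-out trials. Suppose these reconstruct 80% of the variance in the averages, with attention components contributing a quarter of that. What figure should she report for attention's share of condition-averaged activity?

The attention components account for a quarter of the 80% that was reconstructed, so their share of the total variance in the averages is 0.25 × 0.80 = 0.20. The figure of 25% would apply only if the reconstructed activity were the denominator.

Demixed components are chosen to follow task variables, so one might wonder whether they miss much of what the population does. That would matter if they reconstructed only a small part of the data, leaving most of its structure undescribed. Here the coverage has been measured, and 20 components recover four fifths of the variance across 848 channels. Ordinary principal components would recover at least as much, but there is limited room for improvement. The averages are also defined entirely by time, attention distance and outcome, which are the very factors the method separates.

The remaining fifth includes sampling noise from averaging a finite number of trials, along with weaker signals. Some of it may relate to attention, but there is no reason to assign it mainly there, and the held-out trials check that the retained components are reproducible. Trial-to-trial fluctuations fall outside the question, which concerns the averages.

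She should report that **attention components explain about 20% of the variance in condition-averaged activity**, with all 20 components together explaining 80%.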